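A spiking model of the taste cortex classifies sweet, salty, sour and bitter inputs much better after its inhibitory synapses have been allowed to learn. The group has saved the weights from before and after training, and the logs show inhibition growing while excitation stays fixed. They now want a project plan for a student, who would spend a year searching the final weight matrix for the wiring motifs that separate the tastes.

Mean inhibition rose, so the gain has two possible sources, balance and wiring. An untrained random network with the final balance, called matched, separates them:

trained − initial = (matched − initial) + (trained − matched).

Build it by drawing from the initial weight distribution and multiplying inhibition by its final-to-initial mean ratio. Freeze all three networks, refit their readouts, and insert held-out accuracies. Only the last term supports hunting motifs, and it can be nearly zero. Shuffling can inflate it by leaving heavily driven neurons under-inhibited. Evidence is limited, so try harder taste mixtures before committing the year.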